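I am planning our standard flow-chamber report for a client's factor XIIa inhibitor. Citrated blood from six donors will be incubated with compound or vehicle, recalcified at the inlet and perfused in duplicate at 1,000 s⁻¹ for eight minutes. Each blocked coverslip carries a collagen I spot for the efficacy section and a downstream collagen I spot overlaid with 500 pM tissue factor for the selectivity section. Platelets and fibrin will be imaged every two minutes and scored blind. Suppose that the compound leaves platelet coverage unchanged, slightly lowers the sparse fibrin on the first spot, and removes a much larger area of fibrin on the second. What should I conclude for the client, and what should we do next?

The tempting reading is that the compound has weak efficacy and poor selectivity, since tissue factor should bypass factor XIIa. Before I write that, I need to be sure the second spot really reports tissue factor alone. Donor variation and scoring bias are poor explanations given paired vehicle runs and blind scoring, and unchanged platelet coverage argues against a gross flow or adhesion problem. The larger area lost also means little by itself, because the first spot had hardly any fibrin to lose. I need proportional changes against vehicle.

The second spot has tissue factor, but it also lies downstream. Blood reaching it has passed over collagen and growing thrombi, and may carry factor XIa, thrombin and activated platelets along the wall. At 1,000 s⁻¹, clotting activity started on the first spot could largely be swept away and only yield fibrin on the second. A perfectly selective inhibitor would cut off that supply and produce just this pattern. Blocking the coverslip does nothing to prevent it.

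Contact activation in the citrated sample or inlet tubing could contribute too, and a 500 pM coating does not guarantee enough surface tissue factor to overwhelm it, although results differ between labs on whether blocking factor XIIa reduces fibrin on tissue factor surfaces. Real inhibition of factor Xa or thrombin remains possible. I lean towards an on-target explanation, but this layout cannot separate them, and more donors would not help.

I will tell the client that the compound reduces fibrin without changing platelet coverage, that the effect on collagen alone is modest, and that selectivity is unresolved. Next I will run the tissue factor spot in its own channel with nothing upstream, and include corn trypsin inhibitor in both the vehicle and compound samples from collection. If the compound leaves that fibrin intact, the original loss was most likely on-target. If it still removes fibrin with factor XIIa already blocked, I will report probable off-target anticoagulant activity.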